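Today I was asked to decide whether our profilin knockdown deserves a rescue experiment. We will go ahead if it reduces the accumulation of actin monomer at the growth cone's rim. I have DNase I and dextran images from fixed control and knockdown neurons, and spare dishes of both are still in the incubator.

I cannot decide from DNase I/dextran alone, because redistributed mitochondria or pointed ends would also move the stain. I'll permeabilize spare cells from both conditions alive, with filaments stabilized, to drain monomer before fixing and staining. Dividing their mean DNase I intensity by the matching fixed-first mean, region by region, gives the non-extractable share. I tentatively expect the largest share among the central organelles, which would make our rim enrichment an underestimate. If knockdown raises that central share, it could mimic lost enrichment, so I'll compare shares before recommending a rescue.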